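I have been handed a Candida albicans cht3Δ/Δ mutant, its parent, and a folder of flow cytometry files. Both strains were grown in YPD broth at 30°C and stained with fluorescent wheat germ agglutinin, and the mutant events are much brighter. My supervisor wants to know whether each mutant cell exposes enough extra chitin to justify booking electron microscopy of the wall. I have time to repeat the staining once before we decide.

First I need to regrow both strains on nutrient-poor Winge agar, where this mutant appears to separate normally. In YPD broth, at 30°C or 37°C, it stays in chains and clusters. Each cluster is one event carrying the stain of several cells, so these files cannot give me brightness per cell. Waiting for stationary phase will not help, sonication may leave septa joined, and gating away clusters could select unrepresentative cells.

I will treat both strains identically.

1. I will streak them on 0.3% yeast extract, 0.2% glucose and 2% agar (w/v), and incubate at 30°C for 24 hours.
2. I will restreak on fresh plates for 14 hours at 30°C.
3. I will collect cells directly, wash them and resuspend them in PBS. I must avoid any broth subculture, and I cannot substitute liquid Winge, which is used to induce filaments.
4. I will examine a few hundred particles per strain and calculate m, the number of cell bodies divided by the number of particles. Both strains should show mostly singles and budding pairs. A broth-grown mutant will be my clustering control. This check matters because the evidence for normal separation is limited and qualitative.
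5. After staining, I will gate singlets by area versus width, in forward and then side scatter, and confirm similar singlet fractions. If clusters persist, I will measure individual cells by microscopy.

The extra brightness in broth may be partly real, and a real difference may not carry over to plates. If the plate-grown strains stain alike, I will measure individual broth-grown cells by microscopy before advising against the booking. Every result will state its medium and growth phase. Normal-looking cells on Winge agar will not mean the deletion failed, since demonstrating the separation defect calls for YPD broth.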